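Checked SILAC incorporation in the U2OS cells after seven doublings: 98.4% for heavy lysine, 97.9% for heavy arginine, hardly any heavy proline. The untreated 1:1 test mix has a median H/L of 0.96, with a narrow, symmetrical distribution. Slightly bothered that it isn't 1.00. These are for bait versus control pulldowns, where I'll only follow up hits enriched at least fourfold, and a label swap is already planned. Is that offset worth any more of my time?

No, your labelling and test mix are both fine. A median of 0.96 is an offset of 0.06 log2 units against a cutoff of 2, so a true fourfold hit would read 3.84. Incorporation of 98% also predicts almost exactly what you see: the unlabelled 2% counts towards the light channel, giving 0.98/1.02, or 0.96.

Go ahead with the pulldowns:

1. Use equal protein inputs, pull down separately and combine the beads after washing, because dynamic partners can exchange in mixed lysates and drift towards 1:1.
2. Centre each experiment's log2 ratios on the median of the background binders. This removes the offset along with the usually larger differences from bead handling.
3. Plot forward against swapped ratios and follow up proteins enriched with the bait in both, ideally with at least two peptides. Keratins and serum proteins will be light both times.
4. Look separately at proteins seen only in the bait channel, since your best interactors may have no ratio at all.

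Expect very strong hits to level off near 50-fold when the bait is heavy, because of that residual light fraction. They may read higher in the swap, which is no cause for concern.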